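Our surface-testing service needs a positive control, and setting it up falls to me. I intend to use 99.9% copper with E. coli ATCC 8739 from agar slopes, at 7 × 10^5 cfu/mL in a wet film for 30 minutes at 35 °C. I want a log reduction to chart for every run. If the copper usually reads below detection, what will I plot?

Copper's half-hour log kill of wet E. coli shows no detectable slippage between about 10^5 and 10^9 cfu/mL. Charting detection limits would hide drift, so I'll use 2 × 10^8 cfu/mL for more survivors. Culture method and exposure do move the kill, so I'm fixing both. Since other labs' density results vary, I'll compare old and new loads in one session, with shared replicate cultures, inert controls and an exposure short enough to count both. If log10(control count / copper count) differs only by scatter, the denser version becomes our documented control.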